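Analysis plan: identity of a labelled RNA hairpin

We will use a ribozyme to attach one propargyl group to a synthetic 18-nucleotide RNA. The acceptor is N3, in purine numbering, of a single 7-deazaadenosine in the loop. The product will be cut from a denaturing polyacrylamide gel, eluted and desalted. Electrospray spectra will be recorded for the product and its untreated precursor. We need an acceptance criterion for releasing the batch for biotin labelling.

The batch will be accepted if its main deconvoluted peak lies 38.02 Da above that of the untreated precursor, within the instrument's tolerance.

A different target would be needed if the acceptor were ordinary adenosine. There, N3 propargylation allows water to open the six-membered ring, and the formyl group is then lost, so gel-purified material reads +28.03 Da. Our acceptor is 7-deazaadenosine, whose propargyl adduct stays at +38 Da. Simple addition of the propargyl increment is therefore correct, and purification will proceed as planned.

We will first check the precursor against its calculated mass, including the deaza substitution, which makes it about 1 Da lighter than the corresponding natural RNA. We will then process both spectra with identical settings and subtract the precursor mass from the product mass. Any signal remaining at the precursor mass will be reported as unreacted RNA.

A small portion of the accepted batch will undergo copper-catalysed coupling to biotin azide. Once a gel shift confirms labelling, we will commit the remainder.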